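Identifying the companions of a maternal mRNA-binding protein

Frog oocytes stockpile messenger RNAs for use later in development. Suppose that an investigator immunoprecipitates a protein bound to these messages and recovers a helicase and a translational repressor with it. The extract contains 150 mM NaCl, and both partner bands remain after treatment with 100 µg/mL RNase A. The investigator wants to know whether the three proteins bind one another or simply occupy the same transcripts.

The telling detail is that digestion took place only at 150 mM NaCl. Messenger ribonucleoprotein particles can withstand RNase A in such buffer, apparently because their packing hides the RNA. Proteins that merely share a transcript then stay together, and the blot mimics a protein interaction.

Salt can loosen the particles, but it must be present while the enzyme works. Prepare pairs of extract samples at 150, 450 and 600 mM NaCl. Give one member of each pair 100 µg/mL RNase A and the other buffer, then incubate, immunoprecipitate and wash them identically. Normalize each partner to the bait, and divide the digested value by its undigested counterpart.

Rely on the highest concentration at which the undigested sample still holds the partner. Release there indicates an RNA bridge. Persistence throughout favors a protein-mediated association, although it does not prove direct contact. If salt alone removes the partner, try an intermediate concentration.

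Evidence for this shielding is narrow, and its frequency in oocytes is uncertain, so measure the RNA that survives each digestion.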